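A dish of mouse tumor cells can stay completely dark after exposure to a therapeutic adenovirus carrying a fluorescent reporter. The virus may nevertheless have entered and then stalled after switching on its early genes. Testing for an early viral protein rescues lines that fluorescence would reject.

A nearly empty agar plate can deceive too. Bacteria engineered to need a cell-wall ingredient sometimes escape that dependence, but ordinary plates undercount them, probably because weak-walled cells burst. Protective medium reveals more. Both usual assays count only cases that clear a further hurdle.

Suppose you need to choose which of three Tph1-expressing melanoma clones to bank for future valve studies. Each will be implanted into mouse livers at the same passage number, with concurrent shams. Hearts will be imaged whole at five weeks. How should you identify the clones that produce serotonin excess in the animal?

This is a screen that discards its negatives, so any hurdle between activity and signal costs good candidates. Serotonin production corresponds to viral entry or bacterial escape. Conversion to the customary urinary marker, 5-HIAA, corresponds to glowing or forming a colony. Mice may divert serotonin into glucuronidation, although this is unproven here, and a useful clone could be thrown away.

Urinary 5-HIAA can remain near baseline even in mice whose right heart valves remodel. You cannot swap their metabolism as you would an agar, so follow the viral example and measure earlier in the chain.

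1. Enroll about ten mice per group to retain seven.
2. Collect individual urine for the last 24 hours and freeze promptly.
3. Thaw, centrifuge, acidify to pH 2–3, and quantify unconjugated serotonin and creatinine.
4. Because other laboratories report mixed results, also measure 5-HIAA and check both markers against valve volume.
5. Select clones by ln(serotonin/creatinine) relative to shams, rejecting none for unchanged 5-HIAA alone.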